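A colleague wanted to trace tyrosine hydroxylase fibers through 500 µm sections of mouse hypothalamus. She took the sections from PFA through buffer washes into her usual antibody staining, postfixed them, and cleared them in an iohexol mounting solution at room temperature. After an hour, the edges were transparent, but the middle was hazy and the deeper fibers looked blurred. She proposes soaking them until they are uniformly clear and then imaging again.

Extend the soak as she proposes, and use transparency as the endpoint. Clear edges around a hazy middle suggest that the solution has not finished diffusing inward, leaving a refractive index mismatch that blurs deep fibers.

Appearance becomes a poor guide when acrylamide-embedded sections of this thickness are delipidated before staining in 200 mM SDS at 37°C. There, one to two days gives the best labeling, and depth is lost by three, probably because the detergent injures epitopes. Experience with that effect is uneven across groups, so anyone using SDS should compare each antibody's depth profile across clearing times.

Her sections never went into SDS. Their antibodies are already bound and fixed in place, and iohexol works by matching refractive index without stripping lipids. She therefore has no need for a series of delipidation times.

She should leave the sections in fresh solution overnight, capped, dark and gently rocking. Once the haze has gone, she can mount them in the same solution, confirm that the deep fibers are sharp, and begin tracing.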